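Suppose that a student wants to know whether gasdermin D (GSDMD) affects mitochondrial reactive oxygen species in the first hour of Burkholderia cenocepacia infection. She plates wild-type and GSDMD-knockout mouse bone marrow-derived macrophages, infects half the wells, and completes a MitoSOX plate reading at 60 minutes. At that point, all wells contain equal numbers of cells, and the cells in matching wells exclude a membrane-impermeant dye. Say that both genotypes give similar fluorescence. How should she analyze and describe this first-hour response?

The ordinary whole-well comparison is appropriate. Such comparisons become hard to interpret when one genotype has lysed more than the other, as wild-type macrophages have by six hours of this infection. At that stage, the assay is run with and without glycine, which limits rupture. This student's cells, however, are intact and equally numerous when she reads them, and her question concerns only that time. She can use the measurements she has.

1. Subtract the fluorescence of cell-free blank wells from every reading.
2. Average the replicate wells for each genotype and treatment within each macrophage preparation. Preparations from separate mice are the biological replicates, whereas wells from one preparation describe technical variation.
3. Express the signals relative to untreated cells, using relative signal = (sample − blank)/(untreated − blank). State which wells serve as the reference. Using the overall untreated wild-type mean keeps any baseline difference between genotypes visible.
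4. Fit a two-way ANOVA with genotype and infection as factors. The interaction term asks whether infection changes the signal by a different amount in the knockout.
5. Make the planned comparisons, which are infected against uninfected within each genotype and wild type against knockout after infection. Apply Holm's adjustment.
6. Plot the value for each preparation, and give the estimated difference between genotypes with its confidence interval. Include the reading time, cell counts and dye exclusion in the legend.

The interval tells the reader how large a genotype effect remains compatible with the measurements. If it is narrow and includes zero, she should conclude that loss of GSDMD makes little or no difference to the MitoSOX signal at one hour of infection.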